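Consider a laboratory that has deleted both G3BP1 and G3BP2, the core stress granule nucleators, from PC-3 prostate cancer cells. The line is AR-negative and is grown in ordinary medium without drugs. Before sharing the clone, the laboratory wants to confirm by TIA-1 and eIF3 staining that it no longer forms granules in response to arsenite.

Most people would begin with 500 µM arsenite for an hour, and here that is correct. Such a dose misleads when testing a supporting factor like AR during enzalutamide treatment, because knockdown only causes a delay, seen early and near 20 µM. This clone, however, lacks essential nucleators, and no receptor is being inhibited. Strong arsenite stress will not override that defect. Treat parental and knockout cells at the conventional dose, include untreated wells, and count granule-positive cells. Widespread parental granules with essentially none in the clone confirm the phenotype.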